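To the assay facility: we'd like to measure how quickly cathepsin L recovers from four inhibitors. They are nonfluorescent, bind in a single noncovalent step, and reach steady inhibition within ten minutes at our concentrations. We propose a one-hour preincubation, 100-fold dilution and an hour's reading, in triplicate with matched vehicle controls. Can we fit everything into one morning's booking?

We usually ask first about compound fluorescence, but yours have none. We also look twice at any wait based on how quickly inhibition appears, since a slower change behind it would go unrecorded and be presumed not to occur.

That requires a second step after binding. Unsaturated esters probably have one: they can shut cathepsin L down within half an hour but take hours to become irreversible. For those we would book dilutions at 1 and 12 hours, with controls aged to match, before accepting recovery as evidence of reversibility.

Your compounds bind in one step and form no bond. Once inhibition is steady, binding is at equilibrium, and the complex has no further state to enter. An hour's preincubation is therefore enough. Book a three-hour morning slot, and we will run all the triplicates and controls on one plate.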